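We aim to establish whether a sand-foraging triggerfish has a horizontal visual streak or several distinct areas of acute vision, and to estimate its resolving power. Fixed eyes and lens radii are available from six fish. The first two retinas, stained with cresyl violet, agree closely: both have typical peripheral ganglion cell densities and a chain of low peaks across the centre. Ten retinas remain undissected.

We will treat the chain as a suspected preparation artefact until staining is shown to be even. Thick vitreous can persist along the central meridian and hide cells where they are densest, breaking up a streak and lowering its peak two- to threefold. Typical peripheral densities cannot exclude this, and two retinas prepared alike may share the fault.

1. We will inspect both existing slides, comparing the meridian with the periphery. Well-stained but scattered cells will count as true low density. Faint fields will be logged as missing, and any slide with such fields over the likely streak or peak will be replaced.

2. For new mounts, we will clear the vitreous thoroughly without abrading the cell layer, look again at the centre and meridian, and record remnants. No removal technique is established as best, so we will reserve spares for failures.

3. Retinas will be mounted ganglion side up, dried overnight in formalin vapour and stained. Each must pass the first step before counting.

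4. We will sample roughly 200 sites, targeting a coefficient of error under 0.1, and resample the peak at half the grid size. Indistinguishable displaced amacrine cells will be included and declared, because a blanket correction tends to understate the peak.

5. Focal length f will be 2.55 times lens radius in millimetres. With a = arctan(1/f) in degrees and peak density D in cells/mm², acuity will be √D/(2a) cycles/degree.

6. We will check the outcome against cone topography, similarly sized relatives and the usual shallow reef range of 4–27 cycles/degree. Any behavioural estimate exceeding ours will prompt reinspection.

Evidence that vitreous explains such chains is limited, so clean slides will decide the question. We will report distinct areas only if they recur under even staining.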